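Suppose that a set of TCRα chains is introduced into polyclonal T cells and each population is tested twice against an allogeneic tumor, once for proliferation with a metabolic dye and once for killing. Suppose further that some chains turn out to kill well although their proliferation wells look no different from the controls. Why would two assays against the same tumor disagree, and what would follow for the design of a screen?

Begin with what each assay records. A killing assay counts dead targets. A dye records the whole well:

Signal = T cell metabolism + surviving stimulator metabolism.

To pass, a chain must raise this sum above the controls. Killing requires no such rise, so a negative well cannot exclude it. For C57BL/6 T cells against P815 in vitro, about half of killing chains fail this way. Other systems may share the problem.

The sum suggests two explanations, neither yet tested. The first term might stay low because the tumor offers insufficient costimulation or peptide to drive division. Alternatively, it might rise while killing lowers the second term.

The remedy rests on observation: the missed chains pass against splenocytes with the tumor's MHC haplotype. Splenocytes can miss a killer too, so the candidate set should be:

Candidates = tumor passes ∪ splenocyte passes.

Judge each pass against the chain's own background and against untransduced and vector-only responses. If splenocytes lack the antigen, go straight to killing. Otherwise run both screens, and retain the candidates that kill the tumor above controls while sparing a syngeneic one.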